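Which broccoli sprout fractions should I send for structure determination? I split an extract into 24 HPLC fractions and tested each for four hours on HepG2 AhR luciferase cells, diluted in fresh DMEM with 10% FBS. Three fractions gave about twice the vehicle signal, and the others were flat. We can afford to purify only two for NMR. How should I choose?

Most people would take the two highest fold inductions, but yours may be divided by a large, unstable baseline. DMEM alone can push an AhR reporter a few hundred times above its level in PBS, even when protected from light. FBS removes anywhere from about a third to nearly all of that, unpredictably. Your flat fractions could therefore contain good agonists.

Rescreen before paying for purification. Aspirate the medium, rinse gently, and give triplicate wells non-toxic doses of each fraction in warm calcium- and magnesium-free PBS. Include matched vehicle and a known agonist, and run everything with and without 10 µM CH-223191, an AhR antagonist. After four hours at 37°C, check attachment and lyse. Normalize to Renilla, or check viability separately, then divide by the PBS vehicle mean.

Repeat the active fractions in pure adult human serum, since changing fluid can swap the leaders. Favour those that respond in both, are suppressed by the antagonist and induce CYP1A1 mRNA. Fine ranking is unproven with this assay, so repeat close calls on separate days.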